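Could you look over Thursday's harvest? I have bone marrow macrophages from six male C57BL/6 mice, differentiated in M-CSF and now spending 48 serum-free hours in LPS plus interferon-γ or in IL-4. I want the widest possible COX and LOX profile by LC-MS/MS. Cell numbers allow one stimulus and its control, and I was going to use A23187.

Use sterile-filtered Staphylococcus aureus-conditioned medium as your single stimulus. In polarised mouse marrow macrophages, the customary 15 minutes with 2.5 µM A23187 can leave minor mediators undetectable, whereas conditioned medium usually brings out much more COX and 5-, 12- and 15-LOX product.

On Thursday, move the cells into PBS with 1 mM calcium chloride, add it at 1% v/v, and collect after 3 hours at 37 °C. Give controls 1% uninoculated broth. Experience elsewhere is mixed, so confirm that each product class rises above those controls before comparing phenotypes.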